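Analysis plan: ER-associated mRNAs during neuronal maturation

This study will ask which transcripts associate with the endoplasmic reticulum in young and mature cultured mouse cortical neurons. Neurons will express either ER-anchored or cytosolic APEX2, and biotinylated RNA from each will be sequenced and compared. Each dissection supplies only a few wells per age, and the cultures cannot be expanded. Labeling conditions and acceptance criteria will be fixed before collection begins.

Standard practice uses 0.5 mM probe, which forfeits RNA these cultures cannot spare. We will instead apply 5 mM biotin-aniline for 30 minutes before a 10-second, 1 mM peroxide pulse, expecting greater recovery, preserved spatial selectivity and little toxicity from the probe itself. Concentrated biotin-phenol is excluded because it inflates off-target capture. As these expectations derive from HEK293T cells, we will first assess both aniline concentrations in neurons. Acceptance requires higher secretory mRNA recovery by RT-qPCR, an undiminished secretory-to-nuclear recovery ratio and comparable viability before peroxide.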